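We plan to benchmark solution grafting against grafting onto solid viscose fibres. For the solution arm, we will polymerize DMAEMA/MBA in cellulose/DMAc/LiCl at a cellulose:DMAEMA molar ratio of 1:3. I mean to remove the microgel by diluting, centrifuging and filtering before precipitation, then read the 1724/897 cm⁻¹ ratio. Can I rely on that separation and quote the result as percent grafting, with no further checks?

Yes, you can rely on it to remove the coarse microgel. In your mixture, those particles provide most of the PDMAEMA signal, and leaving them in gives a ratio some ten to twenty times higher despite days of washing. You do not need to demonstrate that again. Calling the remainder percent grafting takes more, because whether it is covalently attached is still an open question. I would proceed as follows.

1. Keep water away from the finished mixture and bring it to five times its volume with DMAc/LiCl. The cellulose has to stay dissolved while the particles are taken out.

2. Spin at 1,448 × g for 10 minutes, then put the supernatant through a 10–16 µm sinter. The particles measure about 30 µm, and the pellet is PDMAEMA with no cellulose visible by infrared.

3. Add the filtrate to water, wash and dry the precipitate, and record the band ratio.

4. Make a blank by mixing cellulose solution with DMAEMA/MBA polymerized on its own, and give it the same treatment. Fine gel and trapped chains absorb just as grafts do, so you need this estimate of carry-over. A sample that reads close to the blank offers little evidence of grafting. One well above it is consistent with grafting, although a blend may not reproduce all the trapping that occurs during polymerization.

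5. Build a calibration curve from known cellulose/PDMAEMA blends. Without it, the ratio cannot be turned into a mass percentage.

6. Give the fibre arm its own control, such as fibres exposed to preformed polymer and then washed normally. This separation depends on dissolved cellulose, so it says nothing about how clean your fibres are. Grind the products of both arms so that you compare bulk compositions.

For your benchmark, use the separated, calibrated value, label it PDMAEMA retained after separation, and show each arm beside its control.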